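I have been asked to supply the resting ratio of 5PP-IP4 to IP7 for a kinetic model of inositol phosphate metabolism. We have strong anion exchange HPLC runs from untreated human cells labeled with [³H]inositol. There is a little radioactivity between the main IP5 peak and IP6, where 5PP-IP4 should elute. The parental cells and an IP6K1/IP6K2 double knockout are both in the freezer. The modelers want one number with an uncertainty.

My numerator needs the most thought. Another species appears to co-elute with 5PP-IP4, so using the whole peak would inflate the ratio. Entering zero would be wrong too, since the peak can be largely IP6K-dependent in resting cells despite rapid turnover. I need to measure how much disappears without IP6Ks.

First I will confirm that the double knockout has no detectable IP6K3, IP7 or IP8. A single knockout would retain activity. I will label both lines side by side for about five days in inositol-free medium with dialyzed serum, extract with cold 1 M perchloric acid, and count the lipid fractions too.

I need two standards made with recombinant IP6K1. Labeled I(1,3,4,5,6)P5 with an ATP-regenerating system gives 5PP-IP4, and labeled IP6 with ADP gives I(2,3,4,5,6)P5. The latter marks an earlier minor peak, which in cells could also be its enantiomer, I(1,2,4,5,6)P5. That peak rises after IP6K loss and would mask the fall I am measuring, so my fractions must be fine enough to integrate the two separately.

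In each of at least three experiments, I will divide peak counts by lipid counts and calculate R, the knockout value over the parental value at the 5PP-IP4 position. Then I will use this formula:

Ratio for the model = (1 − R) × parental counts at the 5PP-IP4 position / parental IP7 counts.

I expect a strong fall with a remnant, which I will call unidentified. That expectation rests on one cell line and one separation method, so only my own R will do. To check the assignment, I can give cells 10 mM sodium fluoride for one hour and look on a polyacrylamide gel for probable 5PP-IP4 accumulating only in the parent. Slower-migrating 1-IP7 in the knockout would come from PPIP5K.

The modelers will get the mean and spread, with a warning that the ratio is too low if the contaminant rises in the knockout.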